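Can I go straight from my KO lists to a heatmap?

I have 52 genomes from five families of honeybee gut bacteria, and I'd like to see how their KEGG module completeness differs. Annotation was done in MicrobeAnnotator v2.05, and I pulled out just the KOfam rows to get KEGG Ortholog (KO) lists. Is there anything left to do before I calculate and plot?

Yes, because those rows include junk that makes modules look complete. Where a profile has no bit score threshold, your version takes any match, even with an e-value above 1.

Open your release's ko_list and drop all KOs without numeric thresholds. Gray out modules relying on them, unless you rescore, using the lowest score among each profile's own source sequences as its cutoff.

To catch real genes that missed existing thresholds, search unannotated proteins again without filtering. Collect hits with E ≤ 1e-5 and at least half the threshold score, and accept only unanimous KOs. Now calculate and plot.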